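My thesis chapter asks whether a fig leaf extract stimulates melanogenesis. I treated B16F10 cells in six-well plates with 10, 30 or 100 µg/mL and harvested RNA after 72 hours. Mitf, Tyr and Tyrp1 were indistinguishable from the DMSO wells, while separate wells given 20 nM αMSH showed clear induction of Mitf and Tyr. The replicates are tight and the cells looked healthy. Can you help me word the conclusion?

Writing "inactive" would claim more than you tested. Fig leaf might boost the αMSH that keratinocytes normally provide, and your extract wells had none. The control cannot exclude this possibility.

Repeat your three doses with and without roughly 0.2 nM αMSH, first verifying that this amount does nothing by itself and lowering it if necessary. At 72 hours, compare the combined treatments with the low αMSH wells. Induction seen only in combination makes the extract a potentiator. Until then, write that it caused no induction alone and that potentiation remains untested.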